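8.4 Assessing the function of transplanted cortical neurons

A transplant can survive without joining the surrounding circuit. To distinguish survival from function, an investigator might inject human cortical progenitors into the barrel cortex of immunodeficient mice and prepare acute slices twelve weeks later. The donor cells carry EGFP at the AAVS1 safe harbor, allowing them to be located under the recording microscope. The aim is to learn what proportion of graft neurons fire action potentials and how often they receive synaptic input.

Recordings targeted in this way describe EGFP-positive neurons. Despite the safe-harbor insertion, some human neurons in these grafts are dim or nonfluorescent, and the investigator passes them by. The observation rests on microscopy of fixed tissue without a formal count, so it supplies no correction factor.

The experiment therefore needs a definition of a graft neuron that is independent of the reporter. STEM121 marks human cytoplasm and MAP2 marks neurons, so a cell bearing both is a donor-derived neuron, though not necessarily a functionally mature one.

1. During recording, fill each cell with Alexa Fluor 594. Fix the slice and confirm that the filled cell stains for STEM121, using a secondary distinguishable from both the dye and EGFP.
2. For the wider survey, cut 18 µm sections of fixed graft tissue.
3. Block in 10% goat serum, 0.5% BSA and 0.3% Triton.
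4. Incubate with STEM121 and MAP2 primary antibodies overnight at 4 °C.
5. Wash, then apply secondaries for 1 hour at room temperature, reserving the green channel for native EGFP.
6. Locate double-positive neurons and examine their EGFP. Those with little or none represent the population that targeted patching omits.

The reason for the dimness is unsettled. Epigenetic silencing during neuronal differentiation could conceal mature, connected cells and make the graft seem less developed than it is. Alternatively, expression may be mosaic before transplantation or decline regardless of maturity, leaving an incomplete but representative green sample. Some green neurons fire and receive synaptic input, so maturation does not invariably extinguish the reporter.

The procedure is the same under each explanation, and its most consequential step is the reporting. Staining requires fixation and cannot guide the pipette. Even when every filled cell proves human, the dark neurons remain unsampled. State the barrel cortex results as the proportion of recorded EGFP-positive neurons that fire and the synaptic event rate in EGFP-positive neurons.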